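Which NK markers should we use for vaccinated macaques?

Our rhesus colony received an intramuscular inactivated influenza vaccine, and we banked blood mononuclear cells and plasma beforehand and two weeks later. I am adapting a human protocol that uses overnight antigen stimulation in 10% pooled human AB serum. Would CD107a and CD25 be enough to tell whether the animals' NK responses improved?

Your human serum stands out, because it brings its own anti-influenza IgG. With human cells, that antibody already supports CD107a and CD25 at baseline, so neither moves much after vaccination in a fixed lot. CD25 also needs type I interferon, with no detectable IL-2 requirement, making it a poor gauge of T cell help.

Make IFN-γ your cellular endpoint. Run half your serum lot over protein G, sterile-filter it and verify IgG removal by influenza ELISA. Culture both bleeds for 18 hours in each half at 10%, with and without antigen. Subtract unstimulated values, then subtract baseline from week two within each medium. Group animals by cytomegalovirus status if any are negative, since seropositive people gain little IFN-γ.

For antibody effects, measure CD107a on each animal's baseline cells with its early versus late plasma, keeping vaccine types apart. Intramuscular vaccination can increase this response in people, although decreases also occur.

Human findings differ between laboratories and may not transfer to macaques, so first confirm that depletion reduces your two markers while preserving IFN-γ.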